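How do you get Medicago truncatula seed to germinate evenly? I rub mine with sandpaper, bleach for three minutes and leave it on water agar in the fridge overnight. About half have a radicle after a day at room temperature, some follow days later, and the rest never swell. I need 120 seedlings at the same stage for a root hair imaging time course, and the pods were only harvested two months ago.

Seeds that never swell are still sealed, so uneven scarification is your main problem. The stragglers probably also have embryo dormancy, which is common for the first few months after harvest and needs more than one cold night. To check, soak twenty sanded seeds for four hours. Any still small and hard need more scarifying.

Concentrated sulphuric acid is the most even treatment. In a fume hood, with gloves and eye protection, cover dry seeds for five to eight minutes, until small dark flecks appear. Remove all the acid, flood with plenty of ice-cold water to limit heating, and rinse five times. Bleach as usual, rinse thoroughly and soak in sterile water for three to four hours. If you'd rather avoid acid, nick each coat with a scalpel, away from the radicle.

Spread only swollen seeds on 1% water agar and keep them dark at 4°C for four or five days. Then give them 16 to 24 hours in the dark at 20°C, with the plates inverted so the radicles grow straight. If swollen seeds still lag, extend the cold to a week or use older seed.

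Start with about 250 and select 120 with similar radicles, around 1 cm long. Transfer them quickly, holding the cotyledons, because drying or touching the root spoils the hairs.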